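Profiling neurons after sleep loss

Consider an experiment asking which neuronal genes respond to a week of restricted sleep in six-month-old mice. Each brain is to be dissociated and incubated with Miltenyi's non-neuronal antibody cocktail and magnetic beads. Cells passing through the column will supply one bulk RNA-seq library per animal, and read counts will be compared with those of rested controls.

Purity varies between laboratories: it can reach 90%, but residual endothelium or oligodendrocytes can create spurious expression differences. Begin with a trial isolation, recording cell number, RNA mass and RT-qPCR marker levels relative to Map2, before and after separation. Persistent Olig2 calls for anti-O4 depletion ahead of the cocktail. Persistent Cldn5 or Pecam1 makes CD31 beads worth trying, though their benefit remains unquantified. When non-neuronal markers all decline sharply, add nothing. Choose standard libraries if every sample supplies about 100 ng or more of good RNA, and otherwise use one low-input method throughout.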